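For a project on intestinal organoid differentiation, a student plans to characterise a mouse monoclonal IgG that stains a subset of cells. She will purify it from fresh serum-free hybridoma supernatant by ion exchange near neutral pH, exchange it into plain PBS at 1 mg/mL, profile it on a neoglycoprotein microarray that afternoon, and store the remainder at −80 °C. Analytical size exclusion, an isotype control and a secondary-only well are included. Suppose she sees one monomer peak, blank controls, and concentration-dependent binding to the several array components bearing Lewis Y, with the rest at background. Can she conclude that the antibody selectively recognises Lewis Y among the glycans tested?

My first question is whether the preparation could produce misleading binding. Aggregated IgG can stick nonspecifically or exaggerate weak interactions, but this antibody is purified near neutral pH, avoiding an acid elution, and runs as a single monomer peak. It reaches the array the same afternoon, so any damage from freezing in plain PBS concerns only the stored remainder. Serum-free supernatant also removes the worry of bovine antibodies being purified alongside it.

Next I consider whether the signal could come from something other than the glycan. Neoglycoproteins present a carrier protein and a linker as well as a sugar, and either could be recognised. But an antibody against those shared features should light up components bearing unrelated glycans, and these are all at background. Binding to several Lewis Y components makes one contaminated or badly printed spot an implausible explanation. The blank isotype and secondary-only controls argue against general IgG stickiness and binding by the detection reagent, and the concentration dependence is what I would expect of a real interaction.

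Dense presentation on an array does allow bivalent binding, so I would not read an intrinsic affinity from these signals. She is not claiming one, though, and avidity would tend to reveal weak cross-reactions, which makes the negative components more persuasive. The antibody might also recognise a related structure missing from the array, or bind something else in the organoids, but her wording is confined to the glycans tested and makes no claim about the target in the stained cells.

I find no remaining risk that materially threatens that statement. She can go ahead as planned and, with those results, conclude that the antibody selectively recognises Lewis Y among the glycans tested.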